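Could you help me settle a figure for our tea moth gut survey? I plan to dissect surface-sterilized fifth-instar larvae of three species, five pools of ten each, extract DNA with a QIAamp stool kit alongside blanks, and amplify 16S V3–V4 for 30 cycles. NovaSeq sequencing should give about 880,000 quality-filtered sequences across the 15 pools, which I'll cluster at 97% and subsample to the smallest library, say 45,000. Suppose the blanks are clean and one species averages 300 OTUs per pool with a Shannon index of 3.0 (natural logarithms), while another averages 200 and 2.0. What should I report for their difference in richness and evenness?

Report that the first species has 100 more observed OTUs per pool, or 50% greater richness, and a more even community, with Pielou's evenness of about 0.53 versus 0.38.

Shannon's index combines richness and evenness, so divide it by the natural logarithm of richness to get evenness: 3.0/ln(300) = 0.53 and 2.0/ln(200) = 0.38. For the final figure, calculate this for each pool, then give means and confidence intervals with five pools per species.

Could the sequencing have missed enough rare bacteria to distort the comparison? At 45,000 reads, an OTU making up just 0.01% of the library is expected to appear four or five times and has about a 99% chance of detection. Depth would be a concern if much of the community lay near that limit, but finding only 200–300 OTUs in so many reads points to good coverage. Any rarer ones would barely move Shannon's index, and both species are compared at equal depth. State the values as observed at 45,000 reads per pool and 97% clustering.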